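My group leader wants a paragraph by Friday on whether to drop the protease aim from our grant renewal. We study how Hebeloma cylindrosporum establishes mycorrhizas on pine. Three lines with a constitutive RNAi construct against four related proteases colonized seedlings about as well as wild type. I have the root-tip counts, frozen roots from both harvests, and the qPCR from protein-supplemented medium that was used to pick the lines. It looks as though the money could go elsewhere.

The RNA came from medium, while the counts came from pine. Inside roots, some proteases could have escaped silencing or climbed past wild type, so normal colonization cannot yet justify dropping the aim. Precedent is sparse and comes from pathogens, but our freezer lets me check.

I'll measure all four transcripts separately in three biological replicates of those roots, normalized to fungal references and compared with wild-type mycorrhizas from the matching harvest. If any escaped, we must reselect lines in seedlings or rebuild the construct. Friday's paragraph will make the funding decision conditional on that measurement.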